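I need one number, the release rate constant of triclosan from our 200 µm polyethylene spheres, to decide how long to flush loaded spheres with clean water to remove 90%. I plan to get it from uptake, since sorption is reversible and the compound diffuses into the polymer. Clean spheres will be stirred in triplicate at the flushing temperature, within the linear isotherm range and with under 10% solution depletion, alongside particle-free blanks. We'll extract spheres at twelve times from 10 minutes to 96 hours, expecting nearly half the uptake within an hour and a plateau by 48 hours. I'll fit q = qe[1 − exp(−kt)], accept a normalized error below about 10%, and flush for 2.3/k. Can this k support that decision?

Using uptake to predict release is the first thing to weigh. With a linear isotherm, reversible sorption and a nearly constant bath, fractional release from uniformly loaded spheres mirrors fractional uptake. Temperature is matched, depletion is small, blanks track losses to the vessel, and extraction measures the polymer directly. That part is sound, provided flushing reproduces the uptake conditions with the water kept essentially free of triclosan.

The remaining question is whether one exponential describes both the early uptake that constrains the fit and the late release that sets the flushing time. Diffusion in a sphere has no single rate constant. The outer shell exchanges quickly and the core slowly. A controlling water film could produce a true exponential, but half uptake in about an hour would then mean 99% by about seven hours. If the plateau takes anything approaching 48 hours, there is a much slower tail.

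The size of the resulting error can be estimated. An exponential reaches 90% at 3.3 times its half-time, whereas diffusion from a uniform sphere takes about six half-times. With a half-time near an hour, 2.3/k would suggest roughly three to four hours, when six or seven are needed. Stopping at the earlier time would remove only about 75–80%, leaving at least twice the intended residue. The exact shortfall depends on the fit weighting, and a spread of particle sizes could lengthen the tail further.

Would the acceptance criterion catch this? It would not do so reliably. An exponential can run below the early points and above the later ones while the plateau points keep the overall error under 10%. Meanwhile, an error of ten percentage points near the end is as large as the entire residue you are willing to leave.

The fitted k therefore cannot be trusted to set the flush, but the same experiment can. Keep the design, take qe from the measured plateau, and use the time at which uptake reaches 90% of qe as the flushing time, interpolating with a spherical diffusion model. Place several of your twelve samples between about 4 and 24 hours to bracket that crossing, and flush with comparable stirring and enough water renewal to keep dissolved triclosan negligible.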